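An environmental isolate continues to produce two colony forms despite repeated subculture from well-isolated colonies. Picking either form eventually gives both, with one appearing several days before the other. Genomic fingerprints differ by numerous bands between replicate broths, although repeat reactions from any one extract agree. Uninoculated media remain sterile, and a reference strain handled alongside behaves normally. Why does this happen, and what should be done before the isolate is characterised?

The culture most likely contains two organisms that are being transferred together. A well-isolated colony can grow from a mixed clump, particularly when one partner makes sticky polysaccharide, and a slow grower can sit unseen within a faster one's colony, so repeated streaking may never separate them. Their proportions then shift between broths, giving different fingerprints. The consistent repeat reactions and clean controls argue against assay variability or contamination during handling.

The main alternative is phase variation, in which one strain switches reversibly between forms, but that rarely changes numerous bands. The quickest check is to fingerprint several young colonies of each form and sequence their 16S genes. Different sequences support a mixture, as do overlapping traces from the broth extracts. Matching 16S alone does not exclude two related strains.

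Freeze the culture as it stands, then break up the clumps before plating again. Suspend a young colony in buffer containing sodium deoxycholate, vortex at maximum speed for five minutes, and check microscopically for single cells. Tolerance varies, and Gram-positives are often sensitive, so try a dilute series beside a detergent-free control. Choose a concentration both forms survive, since killing one would mimic purification. Saline with about 0.05% Tween 80 and sterile glass beads is a milder option, and worth running alongside because the best detergent is uncertain.

Spread serial dilutions, using a low-sugar medium if growth is slimy. From sparse plates, pick early colonies promptly, mark their positions, and incubate for up to two weeks to collect late ones well away from them. Repeat for two or three rounds. If one form grows only near the other, it may depend on it, so try adding filter-sterilised spent broth.

Stock and characterise each line once it stays uniform on prolonged incubation and three independent broths give matching fingerprints. If thoroughly dispersed lines still produce both forms but share a fingerprint, treat the isolate as one switching strain and describe both.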